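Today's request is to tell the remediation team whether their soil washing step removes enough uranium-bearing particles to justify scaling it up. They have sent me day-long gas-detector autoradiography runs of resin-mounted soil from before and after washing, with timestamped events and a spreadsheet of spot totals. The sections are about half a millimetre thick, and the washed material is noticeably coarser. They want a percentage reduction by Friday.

Those totals come from clusters of electrical pulses in gas under high voltage, and decay is only one source of pulses. Dust can make them, as can surface air pockets once sections exceed about 100 µm. If the coarser soil trapped more bubbles, a good wash would look poor. I cannot calculate removal until I know which spots are real.

Neither spectra nor repositioning would settle that, since the spectra can look alike and bubbles stay with their mount. I'll cut each run into 25 equal periods and plot every spot's history. I'll accept those that are constant within counting noise. A climb over several hours followed by a plateau points to a pocket, and a decline points to dust or electronics. Erratic spots are suspect too, and those with too few events stay undecided.

Then I'll calculate 100 × (1 − washed density/unwashed density), using steady spots per unit area of soil. I'll add the undecided spots to each side in turn. If that changes the decision, I'll ask for sections below 100 µm and fresh runs.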